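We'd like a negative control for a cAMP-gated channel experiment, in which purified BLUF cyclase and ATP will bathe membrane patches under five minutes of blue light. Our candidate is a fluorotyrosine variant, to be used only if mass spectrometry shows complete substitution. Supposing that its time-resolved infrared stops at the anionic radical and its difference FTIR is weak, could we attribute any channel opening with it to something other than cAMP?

Contaminating wild-type enzyme would be most people's concern, but your mass spectrometry requirement addresses that.

What remains is that a control meant to produce nothing over minutes is being certified by a flash response and a relative change. Long exposure can amplify a tiny success rate when each success persists, and relative measurements are silent about a constant background.

Your lamp might thus gradually activate the variant, or some of it might be active from the outset and invisible in the FTIR subtraction. Real cAMP responses would then be dismissed as artifacts.

You couldn't make that attribution. Whichever explanation holds, and neither is established, a variant with those spectra can be about as catalytically efficient as wild type. Measure its activity at your bath ATP concentration, both in darkness and after the full five minutes of light, quenching before adding detection reagents. A small flavin red shift under that lamp would be an early warning. Accept the variant as a control only if its output is too low to open your channels.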